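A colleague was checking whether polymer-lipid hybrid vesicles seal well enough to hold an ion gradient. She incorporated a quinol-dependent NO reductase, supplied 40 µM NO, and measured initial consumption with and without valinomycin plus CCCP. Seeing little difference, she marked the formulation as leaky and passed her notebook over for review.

Most people would reach for that ionophore pair, but valinomycin can inhibit this kind of reductase and conceal the acceleration from uncoupling. The evidence is narrow, so she should test each compound and the mixture against solvent on her enzyme in detergent. She should then treat fresh vesicles with a non-inhibitory protonophore alone, trying 10 µM CCCP. The uncoupled-to-coupled ratio should come from separate traces at one NO concentration near 5–10 µM, since 40 µM can disproportionately slow uncoupled turnover. Her present data do not establish a leak.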